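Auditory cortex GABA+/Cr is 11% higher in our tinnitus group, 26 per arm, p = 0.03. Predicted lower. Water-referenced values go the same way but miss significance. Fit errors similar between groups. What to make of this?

I'd treat it as modest evidence of higher GABA+, and firmer evidence against the decrease you predicted. Your numbers imply a 95% interval of roughly 1 to 21%. The water result missing significance isn't a contradiction, so compare effect sizes, remembering that both ratios share a numerator.

Check Cr/water first. If it's lower in tinnitus and the water-referenced GABA+ effect is much smaller, creatine is driving part of the result. If creatine matches and the effect remains near 11%, water referencing is probably just noisier.

Next compare grey matter and CSF fractions, then age, hearing thresholds and medication. Hearing loss matters especially, since it has itself been linked to auditory GABA. Similar fit errors don't exclude bias, so also compare linewidth and drift, and overlay the group mean spectra, looking for residual choline at 3.2 ppm as a sign of poor subtraction. If you used a basis set without macromolecules, check that the fitted GABA hasn't broadened over 3.2 ppm, which can inflate it while leaving a clean residual. Plot individuals to see whether two or three carry the effect.

If it survives, report an unexpected increase needing replication, with intervals for both references and your planned primary outcome unchanged. Compensatory inhibition is possible, but GABA+ includes macromolecules and doesn't directly measure inhibition.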